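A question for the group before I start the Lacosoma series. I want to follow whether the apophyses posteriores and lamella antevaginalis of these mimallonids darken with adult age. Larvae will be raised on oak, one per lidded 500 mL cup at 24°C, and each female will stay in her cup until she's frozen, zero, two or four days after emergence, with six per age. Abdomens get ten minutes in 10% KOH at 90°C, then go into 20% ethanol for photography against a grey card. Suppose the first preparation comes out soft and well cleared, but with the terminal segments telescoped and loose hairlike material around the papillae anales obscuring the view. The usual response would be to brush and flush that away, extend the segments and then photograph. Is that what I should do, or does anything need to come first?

Brushing is irreversible, so the question is whether the material records anything that the age comparison needs. In a field-caught female, matter lodged at the abdominal tip might have come from a male or from an egg-laying surface, and older females would have had more opportunity to acquire it. These females, however, are reared singly and remain in lidded cups until frozen, so all three age groups are unmated and have met the same surroundings. Loose hairs are most plausibly the female's own scales, freed by the KOH. Older virgins might shed some scales or lay infertile eggs, but the measurement is the colour of the apophyses and lamella, and loose scales form no part of either.

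Cleaning could also mislead if it affected the ages unequally. Newly emerged cuticle may be softer, but the colour of a sclerite lies within the cuticle and will not come away under ordinary light brushing. The true setae of the papillae anales are socketed, and losing a few would not alter either target structure. A soft, well cleared preparation should also extend without further digestion. Hot KOH can lighten cuticle, but every abdomen receives the same ten minutes, and that step is already over by the time the hairs are seen.

Leaving the preparation as it lies would be the greater source of error. Telescoped segments put extra layers of cuticle over the apophyses, and overlying scales add their own colour, so a specimen could look darker merely because it was more retracted or less clean. A photograph taken beforehand would have those same defects and would add nothing usable to the comparison.

Nothing needs to come first, and that can be said with high confidence. Brush and flush the material away, extend the segments and photograph against the grey card as planned.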